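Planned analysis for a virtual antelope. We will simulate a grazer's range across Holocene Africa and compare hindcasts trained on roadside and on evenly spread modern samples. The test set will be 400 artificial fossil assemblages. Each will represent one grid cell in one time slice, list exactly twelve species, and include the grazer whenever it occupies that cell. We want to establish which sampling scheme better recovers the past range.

We will score both hindcasts once, on all 400 assemblages.

With real fossils, short species lists invite exclusion because they give doubtful absences. In hartebeest hindcasts evaluated on Holocene African faunas, that exclusion reduces specificity, AUC and the true skill statistic (TSS), which is a reason to show results over several richness cutoffs. Our assemblages all have the same richness, so no cutoff could separate one from another. Their absences are also true, and none mixes periods or places.

Both models will use the same algorithm and predictors. We will choose each threshold to maximise sensitivity plus specificity on the simulated modern data, project to the past slices, and extract the prediction for each assemblage. Sensitivity will be the fraction of presences predicted suitable, and specificity the fraction of absences predicted unsuitable. TSS will be their sum minus one, and AUC will come from continuous suitability.

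One table will report these scores with precision and prevalence, and we will rank the two sampling schemes by TSS on the full set.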